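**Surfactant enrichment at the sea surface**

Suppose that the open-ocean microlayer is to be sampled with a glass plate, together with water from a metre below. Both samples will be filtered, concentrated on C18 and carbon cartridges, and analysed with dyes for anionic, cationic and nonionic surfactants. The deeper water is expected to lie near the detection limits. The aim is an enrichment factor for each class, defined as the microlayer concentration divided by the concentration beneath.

A hasty result could overstate enrichment by missing surfactant in the deeper sample. Drying both cartridges' eluates together lowers all three class readings in water from one estuary at least, and can hide cationics entirely. Whether ocean water does the same remains open, and equal losses at both depths cannot be assumed.

Dry each eluate alone, redissolve it in about 4 mL of water, and perform all three assays on it. For each class, add the blank-corrected amounts and divide by the sample volume. Calculate the enrichment factors from these summed concentrations.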